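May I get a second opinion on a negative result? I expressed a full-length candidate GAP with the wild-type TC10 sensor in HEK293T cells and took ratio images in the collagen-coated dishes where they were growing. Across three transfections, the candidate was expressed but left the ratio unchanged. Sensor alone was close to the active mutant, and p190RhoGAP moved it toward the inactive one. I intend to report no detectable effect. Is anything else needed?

Check first that the sensor had room to fall, which yours did. GAP effects can vanish when cells are trypsinized, because that treatment alone sends TC10 to baseline. You imaged the cells where they grew, so this concern does not apply, and the p190RhoGAP response confirms that a decrease was detectable. Report the result as planned. Plot the ratio from each transfection beside the controls, and state that the full-length candidate did not detectably lower TC10 activity under these conditions. Its isolated catalytic domain could still behave differently.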